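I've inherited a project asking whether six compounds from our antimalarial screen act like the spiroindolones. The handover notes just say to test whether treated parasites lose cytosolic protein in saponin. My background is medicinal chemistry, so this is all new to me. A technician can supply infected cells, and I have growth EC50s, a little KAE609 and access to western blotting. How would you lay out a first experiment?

Start with KAE609 versus DMSO to establish the assay. Saponin opens red cells but normally leaves parasite cytosol inside, whereas spiroindolone treatment makes the parasite leak too.

Ask for synchronised trophozoites (30 to 34 h) in normal-sodium medium, since rings and low-sodium cultures may not respond. Use about 10 ml per condition at 5% parasitaemia and 2% haematocrit. Treat for two hours at 37°C with 100 nM KAE609, 1 µM (your positive control) or matched DMSO. Extract briefly with about 0.02% saponin, spin, wash and blot the pellets for aldolase (cytosolic) and EXP2 (retained). Load equal cell numbers, since equalising protein masks loss. If aldolase remains, check stage and saponin before raising the dose, as some lots fail.

Once KAE609 reliably depletes aldolase, test your compounds in three independent cultures, with chloroquine as a negative control. Try 10, 100 and 1,000 times EC50, solubility permitting, since leakage can need far more drug than growth inhibition. Losing both markers suggests general damage or pellet loss. Confirm positives by sodium measurements or cross-resistance in PfATP4 mutants.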